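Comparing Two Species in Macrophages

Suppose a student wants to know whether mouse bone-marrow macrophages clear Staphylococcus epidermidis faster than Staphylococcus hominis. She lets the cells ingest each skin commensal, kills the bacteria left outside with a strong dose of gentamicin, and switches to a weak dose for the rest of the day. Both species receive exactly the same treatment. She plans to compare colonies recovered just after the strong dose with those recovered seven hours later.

Identical treatment does not make this comparison fair. Macrophages swallow gentamicin along with their medium, and a concentration that seems harmless in a tube can reduce intracellular numbers over hours. The more sensitive species may then appear to be cleared faster when no real difference exists.

She should limit the strong dose to two hours, wash three times, and continue in antibiotic-free medium. Survival is the final lysate count divided by the post-wash count. Plating the overlying medium early, midway and at harvest checks that extracellular bacteria remain a small fraction of each well's total.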